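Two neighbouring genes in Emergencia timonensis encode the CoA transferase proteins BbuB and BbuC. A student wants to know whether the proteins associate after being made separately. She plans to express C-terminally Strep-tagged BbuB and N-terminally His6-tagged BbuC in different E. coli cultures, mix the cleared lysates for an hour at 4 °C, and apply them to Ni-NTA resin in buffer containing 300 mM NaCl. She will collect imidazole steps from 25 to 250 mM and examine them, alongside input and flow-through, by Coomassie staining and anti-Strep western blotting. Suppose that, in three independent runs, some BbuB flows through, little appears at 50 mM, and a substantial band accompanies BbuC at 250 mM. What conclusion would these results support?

Only BbuC carries a His6 tag, so it is the protein the resin should capture. The anti-Strep blot identifies BbuB independently and shows whether it is retained with BbuC.

The alternative to consider is that BbuB binds the resin by itself. To produce this pattern, it would need to hold on about as tightly as a His-tagged protein. The Strep tag contains just one histidine, 300 mM NaCl suppresses ionic sticking, and incidental binding through surface histidines is usually released by 25 to 50 mM imidazole. Here, little BbuB appears at 50 mM, and a substantial amount emerges with BbuC at 250 mM in all three runs. Independent binding is therefore an unlikely explanation. A BbuB-only column would be a routine confirmation, and it would be expected to leave the high-imidazole fraction essentially empty.

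The BbuB in the flow-through is unsurprising, since separately prepared lysates need not contain equal amounts of the two proteins, and some BbuB may be unable to assemble. Its presence does not count against an interaction, although this experiment does not measure affinity or subunit ratio.

The results support the conclusion that separately produced BbuB and BbuC associate when mixed, forming a complex stable enough to survive washing in 300 mM NaCl. Co-expression is not required for them to assemble.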